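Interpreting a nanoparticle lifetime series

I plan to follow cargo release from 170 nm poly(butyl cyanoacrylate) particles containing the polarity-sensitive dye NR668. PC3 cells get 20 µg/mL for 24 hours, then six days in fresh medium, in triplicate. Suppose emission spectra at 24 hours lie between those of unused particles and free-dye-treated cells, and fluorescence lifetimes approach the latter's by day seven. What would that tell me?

The obvious reading is that some dye has left the particles by 24 hours and that much more has reached cellular lipids by day seven. A mixture of encapsulated and released dye would give an intermediate spectrum, and continued release would move the lifetime towards the free-dye reference.

NR668 reports its surroundings, though, so could it be sensing changes inside particles that still hold it? Hydrolysis of the polymer's butyl esters creates carboxyl groups and admits water, which could shift both spectrum and lifetime. To explain your series without release, that altered interior would have to shift the spectrum towards that of dye in cellular lipids and then settle near the same lifetime. This is possible, but a hydrated, charged polymer has no particular reason to match that reference, whereas released dye should. The same hydrolysis also makes the polymer soluble, so extensive change in the matrix tends to free its cargo. Changes within particles could contribute to the early shift, but are a less likely explanation for the convergence a week later.

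Release is therefore the better reading. Your results would support gradual intracellular release, under way by 24 hours, with released dye supplying most of the fluorescence by day seven. Because the two dye populations may differ in brightness, describe this as a time course of release without converting it into an exact percentage.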